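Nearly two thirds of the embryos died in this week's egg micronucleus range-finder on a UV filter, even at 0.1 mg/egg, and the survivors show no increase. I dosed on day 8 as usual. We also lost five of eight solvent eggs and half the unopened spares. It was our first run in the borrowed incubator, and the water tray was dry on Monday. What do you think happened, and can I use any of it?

The incubator is almost certainly responsible, since half the unopened spares died too. Low humidity is my first suspect given the dry tray, but losses that heavy also suggest overheating, which would dry the tray faster. Failed turning or closed vents come next, then a poor batch of eggs.

I wouldn't use the run for dose selection or as a negative, because toxicity can't be separated from background deaths. Record it as invalid and keep your solubility observations.

Candle and open the dead spares if you still have them. Oversized air cells point to drying, deaths at one stage suggest a temperature excursion, and clear eggs or very early deaths suggest fertility or transport problems.

Before repeating, run the incubator for 48 hours with an independent logger at egg height, aiming for 37.5 °C and about 60 to 70% humidity. Check the turner and vents, and add a reservoir that lasts the weekend. Weigh a few eggs at setting and on day 8, when they should have lost no more than about 5%.

Repeat the full dose range only if the embryos look healthy that day. If they still die under verified conditions, split a fresh batch between this incubator and a proven one.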